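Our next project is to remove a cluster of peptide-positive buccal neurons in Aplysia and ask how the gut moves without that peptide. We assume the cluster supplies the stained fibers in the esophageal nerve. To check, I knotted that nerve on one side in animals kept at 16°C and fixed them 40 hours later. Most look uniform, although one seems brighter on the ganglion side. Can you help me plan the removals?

Images like yours largely show peptide that was in the axons before surgery. Transport may add no visible surplus at a knot. A readable difference develops later, as fibers separated from their cell bodies lose staining, probably through degeneration. At 40 hours that change is unreliable, so one brighter stump cannot justify removing the cluster.

First repeat the operation and keep the animals alive for a full three days. Process the knotted nerve together with its unoperated partner, and ask which stretch has become paler than that partner.

If the stretch leading to the gut is pale, the source is mostly central. Confirm your cluster with biocytin backfills and peptide staining in several animals, then proceed with removals. If the stretch attached to the ganglion is pale, most fibers come from the periphery, and your surgery would leave their source intact. Backfill toward the gut instead.

Three days is a starting point with modest evidence behind it. Should both stretches look normal, extend the wait before choosing a target.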